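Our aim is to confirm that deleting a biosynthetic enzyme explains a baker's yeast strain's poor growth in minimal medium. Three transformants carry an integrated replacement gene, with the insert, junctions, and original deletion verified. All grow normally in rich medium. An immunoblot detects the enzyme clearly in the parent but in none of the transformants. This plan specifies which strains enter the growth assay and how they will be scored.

All three transformants will enter, because eligibility rests on genotype. An enzyme can support nearly normal growth at levels an antibody misses, so requiring a band could eliminate working strains.

In three independent experiments, we will measure fold change in optical density at a preset time before the parent saturates. Rescue will equal (transformant − deletion)/(parent − deletion), and values reproducibly approaching one will count as complementation. We do not know how much of this enzyme suffices, so growth will decide. Expression will be reported separately, with a detection limit estimated from diluted parental lysate.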